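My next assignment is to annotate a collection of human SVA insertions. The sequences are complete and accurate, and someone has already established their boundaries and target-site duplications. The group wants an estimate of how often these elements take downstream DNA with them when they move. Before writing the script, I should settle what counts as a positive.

Size alone can't decide it. A genuine transduction may amount to roughly nine bases, typically the parent's target-site duplication, which a 30-base minimum would erase. For such scraps I need to line up the whole insertion against plausible parents and see whether it continues past their tails into that duplication, with unrelated flanks as my chance control. Uniqueness can't decide it either, because the reference contains other offspring bearing the same DNA. Where a hit ends in poly(A), or shares flanking duplications with an SVA, I should treat it as a probable copy and keep looking for the original.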